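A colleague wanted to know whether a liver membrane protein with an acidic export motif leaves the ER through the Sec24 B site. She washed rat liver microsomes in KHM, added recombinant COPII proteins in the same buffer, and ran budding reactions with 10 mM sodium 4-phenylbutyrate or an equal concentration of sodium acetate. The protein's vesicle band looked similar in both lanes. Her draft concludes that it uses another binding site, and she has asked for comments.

The conclusion is premature, because both lanes contained a likely competitor. KHM supplies about 110 mM acetate, which binds the B-site arginines that recognize acidic export motifs and the drug's carboxylate. Capture may have been weakened before any drug was added, and a millimolar ligand facing a tenfold excess of acetate could show little further effect. Her salt control added still more acetate.

She should repeat the reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The final microsome wash, the resuspension and the coat stocks must also use chloride, and the control should receive NaCl. As this recipe is for permeabilized cells, she should confirm that her microsomes stay intact and bud in it.

She should then divide the protein's treated/control ratio by the mean ratio of several B-site-independent cargoes, and compare it with a B-site mutant.

Her conclusion may survive, since the size of acetate's effect on budding is not established. Running both salts at equal ionic strength, with and without drug, would show whether it mattered here.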